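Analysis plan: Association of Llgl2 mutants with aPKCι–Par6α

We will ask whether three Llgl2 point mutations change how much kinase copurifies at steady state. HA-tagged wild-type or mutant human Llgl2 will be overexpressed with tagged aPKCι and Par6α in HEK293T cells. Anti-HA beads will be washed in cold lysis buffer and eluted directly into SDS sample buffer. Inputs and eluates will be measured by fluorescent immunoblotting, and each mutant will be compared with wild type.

We will use a standard co-immunoprecipitation analysis. Nucleotide loading becomes a concern when washed beads are incubated with ATP to learn what releases the kinase. At 16 °C, ATP alone rapidly dissociates most of this complex, whereas beads preloaded with ADP and Mg²⁺ also need active Cdc42 and Crumbs3 peptide for efficient release. Omitting the preload there can make the regulators appear unnecessary. Our beads go straight from washing into denaturant, so there is no release reaction to misread.

1. We will process wild type, all mutants and a control lacking HA-Llgl2 together for each independent transfection. Wash number, duration and temperature will be identical, because recovery depends on handling as well as binding.
2. We will subtract local background from each band and use a dilution series to confirm that signals lie within the linear range.
3. We will inspect inputs for comparable expression of all three proteins, since a scarce partner could be mistaken for weak association.
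4. We will subtract the partner signal in the no-bait control, then divide eluted aPKCι by eluted Llgl2 in the same lane. Par6α will be treated likewise. This corrects for unequal bait capture.
5. We will divide each mutant's ratio by the wild-type ratio from the same transfection day. Independent transfections will be the replicates, and repeat blots of one eluate will be averaged.
6. We will compare log ratios with day as a blocking factor, adjust for the three comparisons with wild type, and report fold changes with confidence intervals. Bands too faint to quantify will be reported as upper limits.

The pulldowns will proceed without an ADP preload. A reproducibly lower ratio at comparable expression will be interpreted as reduced steady-state association under these wash conditions.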